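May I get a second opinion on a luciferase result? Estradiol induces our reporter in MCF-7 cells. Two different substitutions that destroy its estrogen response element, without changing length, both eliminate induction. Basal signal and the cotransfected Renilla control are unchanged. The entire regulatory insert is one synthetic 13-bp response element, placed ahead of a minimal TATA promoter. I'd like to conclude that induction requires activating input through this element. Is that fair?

Yes, that is fair. Substitutions can mislead when a site belongs to a larger enhancer. There, local damage may disable other inputs that could have worked alone, or losing an activator may expose a neighboring repressor. One then compares substitutions with a regional deletion and pursues any disagreement with inversions and neighboring mutations.

Your insert consists of the element alone. It has no remaining enhancer to disable and no neighboring enhancer sites to uncover, so those extra constructs are unnecessary.

Finish with the usual analysis:

1. Run the wild type and both mutants with vehicle and estradiol in independent transfections.
2. Divide firefly by Renilla activity in each well.
3. Divide each construct's normalized estradiol value by its vehicle value, and report this fold induction with its uncertainty across experiments.

Agreement between different substitutions makes an accidentally created repressor site unlikely, and unchanged basal signal indicates that the promoter still functions. You can state that estradiol induction of this reporter requires activating input through the element.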